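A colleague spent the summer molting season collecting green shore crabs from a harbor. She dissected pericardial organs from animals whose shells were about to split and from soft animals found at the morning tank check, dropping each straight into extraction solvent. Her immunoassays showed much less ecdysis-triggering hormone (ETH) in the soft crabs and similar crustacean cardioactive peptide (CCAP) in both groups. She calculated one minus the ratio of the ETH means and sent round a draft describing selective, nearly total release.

The draft's conclusion requires that equally complete organs reached the solvent, and nothing shows that they did. ETH is concentrated on the anterior and posterior bars beside the branchiocardiac veins, with almost none in the ventral trunks. Near the molt the organs are barely visible and tear easily, and an incomplete one can appear about 95% depleted without having secreted anything. CCAP is present throughout, so a surviving trunk still supplies plenty. It cannot vouch for the bars.

For the existing samples, she should report the amounts recovered, explain that stage-dependent tissue loss could account for the gap, and delete the percentage. Whether stores really decline at ecdysis remains open. She can address it as follows.

1. Double-label whole mounts for ETH and any proposed reference, accepting the reference only if the distributions match.
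2. Examine every organ for intact bars before it enters solvent. This is the most important change. Discard incomplete organs on anatomical grounds, never on assay values, give the number discarded at each stage, and specify whether contents are per organ or per pair.
3. Within one stage, cut the bars from some organs and leave others whole. If that reproduces her difference, the unscored samples cannot demonstrate depletion.
4. Watch the crabs molt and compare verified organs taken immediately before and after. Reserve some for staining to see whether the terminals are present but empty.
5. Sample hemolymph at close intervals. She should expect ETH to climb during active ecdysis, reach roughly 2 nM just before emergence ends, and return to baseline within two hours. The immunoreactivity should co-elute with synthetic ETH on HPLC, because nonspecific material inflates titers.
6. Multiply concentration by hemolymph volume, taking 1 nM as 1 pmol/ml. This shows whether the stores could supply the peak, but it ignores clearance and cannot give the fraction released.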